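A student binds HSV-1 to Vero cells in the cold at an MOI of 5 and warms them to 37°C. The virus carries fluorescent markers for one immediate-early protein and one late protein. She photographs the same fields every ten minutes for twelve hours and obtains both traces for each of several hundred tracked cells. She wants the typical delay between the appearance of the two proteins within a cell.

When does this infection procedure give misleading timing?

It misleads when a pooled sample is taken to represent one stage. Cells begin viral expression hours apart, apparently in large part because of events after nuclear entry, so even simultaneous entry leaves averages blurred. For such samples, a rapid shift to 39°C does most to tighten early onset, and an MOI of about 20 also helps.

Does she need to repeat her experiment that way?

She does not, because she has both traces from each cell. If a cell's whole program begins an hour late, that hour appears in both onset times and cancels on subtraction. Nothing has been pooled across stages, so her existing conditions are appropriate.

How should she calculate the delay?

She should fit a quadratic to the early rise of each trace and take its intersection with the baseline as onset. She then subtracts the immediate-early onset from the late onset, cell by cell. For each replicate well, she reports the median and interquartile range, along with how many cells never showed the late marker.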